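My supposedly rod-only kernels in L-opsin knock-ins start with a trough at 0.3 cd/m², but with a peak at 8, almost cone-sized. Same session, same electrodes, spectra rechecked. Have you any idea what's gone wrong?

Possibly nothing. In these mice, rod-directed kernels above roughly 2 cd/m² can resemble inverted cone kernels, nearly full-sized. Rods may be driving cones through horizontal cells (gap junctions would preserve the sign). That is unproven, and the inversion may not appear in every setup, so check yours:

- Overlay the inverted cone kernel at 8. Matching shape and timing also fit leakage, but a cone-sized response would require a substantial error.
- Check the assumed sensitivities: human L pigment, mouse ocular transmission and consistent quantal units. Heterozygous females also retain M pigment.
- Cross-correlate against rhodopsin excitation, since individual LEDs can run in counterphase.
- Repeat on a rod-saturating background. If a small LED ratio adjustment nulls the response there and at 8, suspect leakage. A large one could cancel a real signal.

Record intermediate luminances to locate the reversal. Classify polarity before picking peaks, or the inverted peak gets scored as a rod trough. Keep only normally shaped kernels in your rod curves, and show inverted ones separately, unflipped.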